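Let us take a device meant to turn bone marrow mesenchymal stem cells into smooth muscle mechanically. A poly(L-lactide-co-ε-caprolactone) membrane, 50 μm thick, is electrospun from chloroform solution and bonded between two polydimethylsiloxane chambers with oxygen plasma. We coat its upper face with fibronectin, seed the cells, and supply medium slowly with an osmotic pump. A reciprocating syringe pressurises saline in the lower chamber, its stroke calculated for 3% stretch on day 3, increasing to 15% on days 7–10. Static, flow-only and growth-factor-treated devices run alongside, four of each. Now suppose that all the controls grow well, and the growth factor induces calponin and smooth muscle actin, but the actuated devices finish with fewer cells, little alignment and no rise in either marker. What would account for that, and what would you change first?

Your controls show that the membrane supports growth, perfusion is tolerable and the cells can differentiate. None tests whether syringe displacement actually becomes stretch. That calculation assumes a sealed lower chamber, but its roof is an electrospun mat with interconnected pores.

Dry, hydrophobic fibres may resist water entry, but fibronectin and days in medium should wet them. Stretching the mat would take roughly kilopascals, while a wet layer 50 μm thick with micrometre pores could pass the stroke volume at much lower pressure. Stem cells form no tight barrier, so most of each stroke probably crosses the membrane. An imperfect plasma bond between polyester and silicone could add leakage around the edge.

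Your cells would then receive little strain while saline pulses up beneath them, loosening attachments and diluting medium that the osmotic pump replaces only slowly. That accounts for fewer cells, poor alignment and absent markers together.

True 15% strain could also detach cells, but after a gradual ramp I would expect some response among the survivors, so overstretching is less likely.

I would first make the membrane impermeable by backing it with a thin, firmly attached polydimethylsiloxane film, keeping the fibres exposed above. This also gives you a reliable surface for plasma bonding. Before seeding again, actuate medium-soaked original and backed devices with dye in the lower chamber and marker beads on the membrane. The original should pass dye and barely stretch. Set the stroke for the sealed version from measured bead displacement, and only then reconsider the strain schedule.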